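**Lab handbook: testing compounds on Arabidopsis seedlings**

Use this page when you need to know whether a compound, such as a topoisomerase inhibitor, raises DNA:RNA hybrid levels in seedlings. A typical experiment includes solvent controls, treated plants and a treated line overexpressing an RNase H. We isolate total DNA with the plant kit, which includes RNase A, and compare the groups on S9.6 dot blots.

Most newcomers spot the kit eluate directly and trust any increase that overexpression reverses. However, leftover double-stranded RNA also binds S9.6 and may follow the same pattern. Steps 3 and 5 matter most.

1. Prepare all groups alike, starting with half the standard RNase A. It can degrade hybrids and does not reliably clear duplex RNA.
2. Measure three 300 ng aliquots per sample into RNase III buffer. Reserve one as an enzyme-free reference, because the extent of contamination in seedlings cannot be assumed.
3. Supply the other two with 2 units of RNase III each, and one of them with RNase H. The first enzyme removes duplex RNA, while the second identifies hybrids.
4. Incubate everything for three hours at 37°C, purify by phenol/chloroform and ethanol precipitation, and dot half onto one membrane so that probing is uniform.
5. Score each sample as RNase III alone minus both enzymes, since backgrounds can differ between treatments.
6. Repeat with more enzyme if the double digest remains obvious, as that residue cannot be called hybrid.
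7. Report approximate changes only, because the blot is semiquantitative and misses hybrids lost during isolation.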